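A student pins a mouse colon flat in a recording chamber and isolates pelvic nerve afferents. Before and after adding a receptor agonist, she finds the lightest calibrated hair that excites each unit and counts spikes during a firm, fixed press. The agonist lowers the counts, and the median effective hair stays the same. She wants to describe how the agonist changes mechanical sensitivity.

**1. Has she shown that only suprathreshold firing changes?**

No. Hairs are spaced roughly twofold apart, so threshold could climb substantially without changing which hair first works.

**2. What should she measure?**

She should record force at the first spike during a continuous, feedback-controlled ramp, matching site, tip and speed before and after treatment. Its superior sensitivity is supported only indirectly, which she can check by retaining the hairs.

**3. When could she call threshold spared?**

She could do so once the confidence interval for the paired change excludes a biologically important shift.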